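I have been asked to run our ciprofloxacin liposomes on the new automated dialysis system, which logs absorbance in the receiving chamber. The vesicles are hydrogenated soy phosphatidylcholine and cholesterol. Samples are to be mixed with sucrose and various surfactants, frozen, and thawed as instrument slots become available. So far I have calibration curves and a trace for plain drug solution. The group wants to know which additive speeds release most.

Normally I would rank the traces by early slope, but that would mistake already free drug crossing the dialysis membrane for faster liposomal release. After freezing, surfactant mostly enlarges that free pool. The drug still inside has crystallized and leaves about half as fast as it would unfrozen.

I also cannot trust sucrose to protect every mixture. Polysorbate 80 gives agglomerates, although polysorbate 20 and Brij 30 do not. I will test-freeze each candidate at 4:1 sucrose to lipid by weight, then reject any showing deposits or rising cloudiness within half an hour of thawing.

For the survivors, I need a separate measurement of percent free drug, B, straight after thawing. I will run unfrozen and surfactant-free frozen controls too. With F(t) as percent release from the latter, a pure burst predicts B + (1 − B/100) × F(t). Dialysis adds a lag, so I will check that prediction using directly separated samples. Only a reproducible excess will count as acceleration. The halving is thinly documented, and my controls must establish its size here.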